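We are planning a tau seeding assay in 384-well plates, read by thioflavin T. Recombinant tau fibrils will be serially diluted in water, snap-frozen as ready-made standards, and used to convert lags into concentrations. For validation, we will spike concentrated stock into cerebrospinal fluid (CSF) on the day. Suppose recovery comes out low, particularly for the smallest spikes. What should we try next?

Recovery compares two preparations, and yours reach the plate by different routes. When quantity is inferred from speed, anything that quickens the reference looks exactly like a loss from the sample.

Recombinant alpha-synuclein fibrils give grounds for suspicion. Snap-frozen in water, they can seed markedly sooner after one cycle and sooner again after five, most of all when dilute, while in CSF they show no obvious change. Breakage into more growing ends is a possible explanation. I can't say that tau does likewise, but if so, you would be hunting for seed that was never lost.

Test the standards first. Put whole tau series through zero, one and five cycles, in both water and seed-negative CSF. Run them together with replicates and unseeded controls, in three independent experiments. If freezing is responsible, the frozen water series should rise earlier than the fresh one. Compare slopes too, since a single offset cannot repair a shift that is largest at the weak end.

Also spike an identical dose into several donors' seed-negative CSF beside water, because CSF can help or hinder alpha-synuclein seeding, depending on the laboratory, and might affect tau. Meanwhile, calibrate with fresh dilutions in CSF and regard quantities across donors as approximate.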